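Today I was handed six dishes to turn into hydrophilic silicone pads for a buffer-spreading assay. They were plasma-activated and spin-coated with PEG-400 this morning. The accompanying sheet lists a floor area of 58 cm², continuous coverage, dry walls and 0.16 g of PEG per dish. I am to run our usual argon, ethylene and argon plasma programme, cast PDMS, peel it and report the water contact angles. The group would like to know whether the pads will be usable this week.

What could spoil this before I even pour? I remember that these transfers go wrong when the liquid is more than about 50 μm deep. The skin then stays open or gives way under the PDMS, probably because its wrinkles hang clear of the bottom, and the pad ends up as ordinary hydrophobic silicone. A pipetted millilitre would do that in these dishes, and I would have to drain them upside down and weigh the remainder.

The sheet says 0.16 g, though. With a density of 1.123 g/cm³, I get 10,000 × 0.16/(1.123 × 58), or about 25 μm. That is in the middle of the 20–30 μm working range, and the dry walls mean the mass is all on the floor. There is no excess to remove, so I will use the dishes as supplied and follow the normal routine.

1. I will keep them level and covered until loading, then pump down and let the liquid degas.
2. I will run argon, deposit about 200 nm of ethylene plasma polymer, and finish with argon. I see no reason to shorten the deposition, as much thinner films wet less well.
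3. I will take the customary look at each surface, expecting it to be matte from edge to edge.
4. I will mix and degas the PDMS, pour it gently, and cure it on our standard schedule alongside a plain control.
5. I will peel the pads and rinse away free PEG, so that leftover liquid does not affect the readings.
6. I will place water drops at the centre and near the edges, recording any that soak in. I will also check for the PEG infrared bands around 2860 and 3100–3650 cm⁻¹.

If the angles are about 20° or lower, I will release the pads. Strong wetting should last at least a week, which covers the planned assay. I will date the spares so that anyone using them months from now knows to remeasure.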